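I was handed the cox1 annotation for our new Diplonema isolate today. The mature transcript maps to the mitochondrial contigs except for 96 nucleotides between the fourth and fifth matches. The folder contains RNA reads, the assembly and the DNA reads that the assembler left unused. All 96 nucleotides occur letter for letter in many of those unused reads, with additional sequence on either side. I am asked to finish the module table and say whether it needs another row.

These transcripts arise from modules that are transcribed separately, trimmed of their flanks and joined. A hole in the map can therefore mean that the assembly lacks a piece of DNA, or that the RNA has changed too much to be recognised.

The second case arises when dense A-to-I and C-to-U editing at a module end cuts an alignment short. If this stretch had no DNA match, I would extend both neighbours into their flanks, allowing those two substitutions, before proposing anything new. But all 96 bases are present unchanged in DNA reads. A match that long is no accident, and it leaves no differences for editing to explain. The aligner missed the sequence because the assembly omitted it. I can use the ordinary procedure.

First, I will collect the matching reads and their mates, assemble them, and recruit overlapping reads to lengthen the contig. These chromosomes share long repeated regions, so I will trust only joins anchored in unique sequence.

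Second, I will check that the contig looks mitochondrial by comparing its read depth and noncoding sequence with those of the known chromosomes. I will also see whether it stands apart or simply completes a contig that I already have.

Third, I will add it to the reference and realign the transcript with the usual settings. The matches should tile the region and preserve the reading frame. I will flag any junction base that either adjacent piece could supply.

Fourth, I will map the RNA reads, looking for mature reads across both junctions and precursors carrying the new piece's own flanks.

Finally, if the piece has its own locus, I will give it a row, renumber the downstream modules and record the supporting reads. That is the outcome I expect, and I will start the local assembly now.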